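Adding a test buys you little if it can fail for the same reason as the last one.

Geneticists check an engineered mouse gene by blotting and sequencing. Both can miss a duplication that keeps a normal copy beside the mutant one, because both look locally and the other chromosome supplies normal sequence anyway.

Histologists can miss a repetitive protein with two different antibodies, although it turns up in denatured extracts. Its shape possibly conceals it, and both stains need access to it. Each pair of tests has one point of failure.

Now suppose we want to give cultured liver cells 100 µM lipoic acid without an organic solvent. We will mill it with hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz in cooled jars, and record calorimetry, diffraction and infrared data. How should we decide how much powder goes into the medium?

Our three records are the blot and the sequence again. None counts intact molecules, and drug that has broken down can look complexed in all of them. Trust the recipe, and we underdose the cells and underrate the compound.

Milling like this can remove roughly 40% of lipoic acid despite the cooling. So, like the histologist, we turn to an extract. Sonicate powder in equal volumes of methanol and water, filter, and measure by HPLC at 215 nm, with an unmilled control. Divide the drug mass required by the measured loading. If the loss is large, try freeze-drying, because extra powder also gives the cells extra cyclodextrin and any breakdown products.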